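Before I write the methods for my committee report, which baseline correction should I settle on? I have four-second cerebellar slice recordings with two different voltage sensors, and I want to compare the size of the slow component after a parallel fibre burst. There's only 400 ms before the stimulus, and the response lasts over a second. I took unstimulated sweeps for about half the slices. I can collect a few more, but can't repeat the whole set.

I'd use a bleaching template built from the unstimulated sweeps, separately for each sensor, and scale it to each trial's prestimulus baseline. Your 400 ms is enough to set the level, but too short to extrapolate a curve reliably through the response. Avoid high-pass filtering and rolling baselines, which remove part of the slow component.

1. Subtract the camera offset, normalize each blank to its first 400 ms, and average within each slice. Fit one exponential plus a constant, adding a second exponential only if the residuals need it. Then average across slices for each sensor.

2. Divide each normalized stimulated sweep by its sensor's template. Use this for all slices, so that both halves get the same treatment.

3. Validate by correcting each slice's blanks with a template made without that slice. The residual in your measurement window estimates the correction error, which should be well below the difference between sensors.

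4. Measure mean ΔF/F in a fixed window, such as 200 to 1,000 ms after the burst, with slices as replicates and animals accounted for.

Spend your extra recordings on alternating stimulated and blank sweeps at the original illumination, favouring whichever sensor has fewer blanks. Do this even if it's known for photostability, because a wide-field slice recording includes background fluorescence and can fade much faster than single-cell figures suggest.

If bleaching varies too much between slices, fall back on fitting each trace using the prestimulus period and final 500 ms, with the time constant fixed from the blanks. That only works if the response has ended by then, which your paired slices can establish. Otherwise, make those paired slices the main comparison.

Also report the slow component relative to the fast peak, since raw ΔF/F depends on sensitivity and background, though sensor kinetics will affect that ratio.

For the methods, you could write: "Traces were normalized to the 400 ms prestimulus mean and divided by a sensor-specific bleaching template fitted to unstimulated sweeps. Correction error was estimated by leave-one-slice-out validation."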